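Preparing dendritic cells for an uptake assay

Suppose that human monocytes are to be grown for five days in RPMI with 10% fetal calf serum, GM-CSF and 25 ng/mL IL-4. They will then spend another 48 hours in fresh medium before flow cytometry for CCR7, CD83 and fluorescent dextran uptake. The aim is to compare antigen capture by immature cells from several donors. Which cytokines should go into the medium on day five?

Renew both GM-CSF and IL-4 at the concentrations used for differentiation. IL-4 helps these cells retain their immature dendritic character, whereas cells left in GM-CSF alone can drift toward a macrophage-like state.

There is a similar seven-day schedule in which this feed would be a mistake. When TNF-α alone is used to mature the cells over the last two days, continued IL-4 costs half or more of their surface CCR7 and weakens both chemotaxis and T cell stimulation. That schedule calls for removing the old medium and supplying GM-CSF and TNF-α without IL-4. The uptake experiment, however, requires cells that are still immature on day seven, so there is no maturation for IL-4 to impair. Low CCR7 and low CD83 are the expected phenotype.

Feed every donor's culture in the ordinary way, with no extra washes, and harvest after 48 hours. Incubate the cells with dextran at 37 °C and, in parallel, on ice. Subtract the fluorescence of the cold sample from that of the warm one, and compare donors on the difference.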